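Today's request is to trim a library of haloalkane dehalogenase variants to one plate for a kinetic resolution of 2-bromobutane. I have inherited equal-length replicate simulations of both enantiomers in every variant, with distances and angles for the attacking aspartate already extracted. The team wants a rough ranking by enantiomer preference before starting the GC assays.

Is counting near-attack conformations enough? It can mislead when a bulky or conjugating substituent on the attacked carbon introduces clashes or orbital effects late in the reaction. That would call for DFT cluster models of both transition states. This carbon bears just methyl, ethyl and hydrogen besides the leaving bromine, so that concern doesn't apply.

I'll count as usual, applying the same distance and angle cutoffs to both enantiomers and ranking by the ratio of reactive frames. After checking agreement between replicates, I'll send the leaders for assay.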